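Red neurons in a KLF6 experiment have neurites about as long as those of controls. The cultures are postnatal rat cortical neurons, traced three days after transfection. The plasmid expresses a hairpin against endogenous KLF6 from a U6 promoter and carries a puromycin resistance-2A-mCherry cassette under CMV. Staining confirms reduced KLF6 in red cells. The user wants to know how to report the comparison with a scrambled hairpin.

Report the comparison as usual. A 2A linkage is a concern when KLF6 itself is expressed as KLF6-2A-mCherry, which can hide most of its growth effect and calls for untagged KLF6 with a separate reporter. Here, 2A joins only two markers, and the neurons' own KLF6 carries no tag, so the plasmid needs no rebuilding. Compare culture means across at least three litters, and give the difference, its confidence interval and the degree of knockdown. If the interval includes zero, state that no change was detected under these conditions.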